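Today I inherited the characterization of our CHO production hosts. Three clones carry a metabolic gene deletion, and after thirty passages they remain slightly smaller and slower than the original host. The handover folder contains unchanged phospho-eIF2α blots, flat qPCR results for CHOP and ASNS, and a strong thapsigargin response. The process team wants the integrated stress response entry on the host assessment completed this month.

Writing "inactive" now would turn an untested detection limit into a biological conclusion. These cells have had months to adapt, and a mild response could leave every marker in the folder unchanged. Thapsigargin only tells me that we can see a big one. For now, I will write "markers unchanged, low-level activation possible."

I need a readout of ATF4 translation. I will introduce mCherry behind ATF4's two upstream open reading frames, with GFP under its own copy of the same promoter, keeping transduction below 50% and sorting all lines alike. After titrating ISRIB and checking reporter induction with thapsigargin, I will collect at least 5,000 single cells per sample by flow on four days.

My score is median per-cell mCherry/GFP divided by that day's value for the vehicle-treated original host. I will believe scores repeatedly above 1 across clones if both ISRIB and restoring the gene pull them down. ISRIB may lower the original host too, so I must test the genotype-by-treatment interaction. I will also check that GFP loss is not driving the ratio. There is no established cutoff to lean on.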